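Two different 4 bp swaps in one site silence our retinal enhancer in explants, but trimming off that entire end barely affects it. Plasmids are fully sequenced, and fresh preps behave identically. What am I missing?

You may well be trimming away a repressor element along with your site. If the site's job is to counteract nearby repression, mutating it silences the enhancer, while removing both leaves the remaining activators free to work. I'd consider these explanations, in order:

1. The trimmed end contains a repressor element. Keep one silencing swap and replace the rest of that end with unrelated sequence of equal length. If activity returns, map the element with 15 to 20 bp blocks, both alone and in the mutant background. A block that raises activity alone and rescues the swap suggests a repressor opposing a real activator.

2. The swaps may leave a damaged local protein complex that disables the whole enhancer, so trimming or replacing that end frees the rest. Invert 50 to 80 bp around the site, with and without a swap. If both express, that favors local disruption, which you should confirm with different breakpoints. If only the unmutated inversion works, keep pursuing the repressor.

3. The truncation gains help from the vector. A new junction or closer backbone sequence could replace the lost input. Retest it with a neutral spacer restoring the original length, or in another backbone with an upstream polyadenylation signal. If you trimmed the promoter-facing end, simple proximity could also compensate, and the spacer tests that too.

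4. Both swaps create repressor binding. This is less likely with two different sequences, but plausible if they change the same four bases, or if both favor a repressor whose site overlaps the activator's. Scan both mutants for gained motifs, then scramble the whole site with a few flanking bases. If that stays active, the cause lies in or immediately around the site.

I'd build those test constructs together, ideally with two different filler sequences, since no spacer is guaranteed neutral. Run them beside wild type, one original swap, the truncation and promoter-only, using at least three retinas each and a coelectroporated reporter in another color. Keep age and culture time matched. Include wild type and the truncation at about a quarter of your usual reporter DNA, topped up with empty plasmid, because a saturated readout could hide a real loss.

Meanwhile, section any truncation explants you've already fixed and stain for cell type markers. Similar overall brightness can conceal a shift between photoreceptors and bipolar cells, for example, and expression in the wrong cells would both support lost repression and suggest which factor to pursue.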